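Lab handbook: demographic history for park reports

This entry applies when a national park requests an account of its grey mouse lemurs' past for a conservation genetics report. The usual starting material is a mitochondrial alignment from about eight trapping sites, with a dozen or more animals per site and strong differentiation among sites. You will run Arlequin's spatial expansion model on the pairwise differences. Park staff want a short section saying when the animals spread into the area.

1. **Plot observed and fitted distributions together, even when the test passes.** This step matters most. In strongly structured grey mouse lemur populations with two nonzero peaks, the model passes while reproducing only one. Its τ follows whichever dominates each site, so dates differ severalfold. Plot each polymorphic site (ten or more sequences is workable) and the pooled region.

2. **Look for a nonzero peak that is missed by the pooled fit and also present within sites.** Individual sites are ragged and may show just one peak. Pooling shows both more clearly but adds between-site differences. A peak at zero is expected. If the curves capture every recurring peak, use τ conventionally. Otherwise, continue below.

3. **Tabulate both peaks and the one τ follows at each site.** Do not average τ or present its spread as a colonization sequence, since the values refer to different peaks. Sites may share two expansions and retain different peaks by chance. Alternatively, old lineages may have come into secondary contact, with the older peak reflecting their divergence.

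4. **Simulate successive expansions before interpreting τ.** One workable setup is SPLATCHE, modified to fill a grid and then seed an empty one with 50 founders. Use 50 × 50 demes (local populations), carrying capacity 50, migration rate 0.1 and growth rate 0.2. Take the times from your peaks and sample within single demes.

5. **Compare your data by eye with the mean and 95% envelope of 1,000 replicates.** View individual replicates too, because they sometimes lose a peak. Since you supplied the times, agreement shows only that two expansions could generate the pattern.

6. **Date each observed peak as years = mode × g/(2μL).** Here mode is peak position, g is generation time in years, μ is mutations per nucleotide per generation, and L is sequence length. Give the park two provisional ages, each with a range across sites and plausible rates.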